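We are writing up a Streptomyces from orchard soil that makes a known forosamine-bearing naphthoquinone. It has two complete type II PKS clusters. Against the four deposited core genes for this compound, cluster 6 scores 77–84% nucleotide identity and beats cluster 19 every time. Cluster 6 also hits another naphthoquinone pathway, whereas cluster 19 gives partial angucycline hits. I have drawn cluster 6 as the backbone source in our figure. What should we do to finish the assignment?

Scores like these arise because type II PKS clusters inherit similar core genes while their products diverge. Your producer could therefore lose all four comparisons and return hits to another compound class.

Before keeping that figure, search the genome by tblastn with the spinosyn forosamine enzymes SpnO, SpnN, SpnQ, SpnR and SpnS. Look for complete hits together, near a glycosyltransferase. If they fall in cluster 19, redraw it as the proposed source of the entire molecule. It has its own minimal PKS, so retain cluster 6 only if a missing function or an experiment demands it. If the search favors neither, call the origin unresolved.

The evidence behind this advice is narrow and other groups' findings differ, so test it in your strain. Compare both clusters' expression under producing and nonproducing conditions. Knock out the ketosynthase that follows production, then complement it. Finally, express that cluster in a clean host with and without a SARP activator. Failure without activation would not show that two clusters cooperate.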